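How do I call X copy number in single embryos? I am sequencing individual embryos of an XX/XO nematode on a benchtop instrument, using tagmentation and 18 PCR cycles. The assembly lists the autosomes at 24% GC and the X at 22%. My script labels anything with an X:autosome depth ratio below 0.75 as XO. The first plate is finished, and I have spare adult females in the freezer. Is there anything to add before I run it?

That cutoff could label every XX embryo male. It presumes that two X copies yield a ratio of 1, but PCR can deplete very AT-rich fragments. With your X two points lower in GC, XX embryos might sit near 0.7 and XO embryos near 0.35, both under your threshold.

Add a calibration with those frozen females. Use several, taking tissue free of embryos and sperm, and dilute their DNA to the input of one embryo. Keep the tagmentation, polymerase, 18 cycles, instrument and read filters unchanged. Average their X:autosome ratios to obtain b.

Now divide each embryo's ratio by b. Values near 1 indicate XX and values near 0.5 indicate XO, so your 0.75 cutoff belongs on this scale. Leave intermediate samples uncalled, using the scatter among controls as a guide, and confirm that calls agree across X scaffolds and GC bins.

Don't simply borrow 0.7. It comes from limited evidence in Strongyloides ratti, and experience elsewhere varies. Your females will reveal whether your protocol has the problem.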